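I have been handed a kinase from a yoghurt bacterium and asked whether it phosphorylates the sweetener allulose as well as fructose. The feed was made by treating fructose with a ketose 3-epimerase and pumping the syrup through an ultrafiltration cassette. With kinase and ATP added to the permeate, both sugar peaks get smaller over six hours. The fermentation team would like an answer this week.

What else could make allulose disappear? The epimerase works in both directions. If any reached the permeate, it would turn allulose back into fructose as the kinase used fructose up. A strict fructokinase could give me these very traces.

My first job is therefore to put extra fructose into kinase-free permeate and follow it for six hours under assay conditions, including the metal ions. If allulose rises, the sugars are still interconverting. Simply watching the permeate would tell me nothing, because it has already equilibrated.

Could a trace really be enough? Below saturation, the shortest half-life for indirect loss is 0.69 divided by the product of the epimerase's kcat/Km and its concentration. Assuming 1,000 per molar per second and 100 nM, I get roughly two hours, well inside our incubation. The evidence for filter carryover is indirect and comes from one sugar-nucleotide system, so I cannot assume our cassette leaks.

If it does, I will try heating, verify that both sugars survive, and repeat the fructose challenge. I will also return epimerase to one cleaned sample. Faster allulose loss there would suggest that it leaves by way of fructose.

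Then I need to see the phosphates, starting in the first few minutes. Finding only fructose phosphate would argue against allulose acceptance, especially if it keeps building once fructose is nearly gone. Phosphorylation preserves the distinguishing stereocentre, but the two products might coelute, so I must check the separation.

Both sugars can be bought pure, so I will offer each alone, with no epimerase, and check that the kinase stock does not epimerise them. Finally, I will compare sugar consumed with sugar phosphate and ADP formed, against a no-kinase tube.

I will say yes only if allulose gives its own phosphate without interconversion. Until then, I can claim only that at least one sugar is used, with no preference ratio.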